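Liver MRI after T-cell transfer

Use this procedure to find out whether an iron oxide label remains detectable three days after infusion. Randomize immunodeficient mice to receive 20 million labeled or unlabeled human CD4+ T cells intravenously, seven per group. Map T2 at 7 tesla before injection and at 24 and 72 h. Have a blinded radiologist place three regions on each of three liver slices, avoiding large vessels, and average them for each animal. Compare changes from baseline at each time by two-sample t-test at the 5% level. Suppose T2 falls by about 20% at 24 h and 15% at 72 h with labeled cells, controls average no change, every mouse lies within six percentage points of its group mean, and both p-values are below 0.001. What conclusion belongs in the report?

An infused T cell first passes through the lung capillaries and may reach the liver sinusoids over the following minutes to hours. There it can stay, leave or die. Division shares its iron between daughters, while death hands the iron to Kupffer cells. Lysosomes dissolve iron oxide over days to weeks, so much of it should still shorten T2 at 72 h. Transfer to macrophages would matter for counting living T cells, but the question here concerns only detection of the label.

Seven mice per group are too few to establish normality, but a misleading verdict would require outliers or marginal separation. Here, labeled animals fall by roughly 14–26% at 24 h and 9–21% at 72 h, while no control falls by more than 6%. The groups never overlap, so an exact two-sided rank test gives p of about 0.0006 at each time without assuming normality.

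The report should conclude that the label remains detectable in the liver at 7 tesla three days after infusion, with T2 reduced by about 20% at 24 h and 15% at 72 h against no mean change in controls (both p < 0.001). This does not establish how much label remains inside viable donor cells.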